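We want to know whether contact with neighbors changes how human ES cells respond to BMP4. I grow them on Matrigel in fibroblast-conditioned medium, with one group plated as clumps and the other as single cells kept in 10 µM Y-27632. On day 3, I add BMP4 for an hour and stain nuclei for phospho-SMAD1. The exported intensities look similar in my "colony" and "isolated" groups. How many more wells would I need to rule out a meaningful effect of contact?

The natural first move is a power calculation from your well-to-well variance, but both groups probably contain colonies. On Matrigel, 10 µM Y-27632 does not keep these cells apart, and extra wells cannot supply a missing contrast.

First, obtain separate cells. Seed about 10,000 trypsinized cells/cm² on untreated polystyrene in conditioned medium, keeping 10 µM inhibitor throughout. They should attach, with their myosin II-dependent junctions weakened. Use Matrigel at the same dose for colonies. Because surface now differs, also include Matrigel at 20 µM, where junctions loosen, and compare touching with lone cells within each condition.

Next, verify the contrast on day 3, as this behavior is documented by only one laboratory. Calculate the fraction of Oct3/4-positive cells showing linear E-cadherin at shared borders, scoring about 50–100 cells in at least five areas in three independent experiments. Check Nanog as well, so that differentiation does not masquerade as a contact effect.

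Then repeat the BMP4 pilot, define the smallest difference that matters, and calculate replication from the variation between independent experiments.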